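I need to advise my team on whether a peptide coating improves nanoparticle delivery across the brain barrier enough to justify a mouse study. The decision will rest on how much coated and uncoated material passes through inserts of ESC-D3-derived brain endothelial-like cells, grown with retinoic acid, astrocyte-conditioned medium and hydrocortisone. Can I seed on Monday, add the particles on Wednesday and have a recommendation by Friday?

Allow another week, because leakage through Wednesday's unfinished barrier could pass for delivery or hide the peptide's benefit. These cells have under half their final resistance on day 3 and level off near 400 Ω·cm² around day 7.

Grow them on 80 µg/mL collagen IV with 20 µg/mL fibronectin, for about twice the resistance that laminin-511 provides. Continue 10 µM retinoic acid and renew the medium daily. Add both particle types on day 7 or 8, inside the day 5–10 window, to inserts holding at least 300 Ω·cm² after blank subtraction. Base your recommendation on that run.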